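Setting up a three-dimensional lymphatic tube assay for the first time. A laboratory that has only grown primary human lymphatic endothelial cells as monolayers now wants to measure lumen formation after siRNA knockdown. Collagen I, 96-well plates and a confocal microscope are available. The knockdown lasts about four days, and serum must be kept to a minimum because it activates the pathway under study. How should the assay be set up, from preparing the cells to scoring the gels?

Embed the cells 24 hours after transfection and fix 48 hours later, within the knockdown window. Use passage 3 to 5 cells, two separate siRNAs and a nontargeting control.

Suspend 2 million cells/mL in cold, neutralized 2.5 mg/mL collagen. Dispense 50 µL into triplicate inner wells of an imaging plate and set for 30 minutes at 37°C. Add serum-free M199 with insulin-containing Reduced Serum Supplement II, FGF-2 (50 ng/mL), and SCF, IL-3 and SDF-1α (40 ng/mL each). Dermal lymphatic cells mostly form unstable cords in this alone, so include forskolin, SB239063 and tubacin (10 µM each) and IBMX (100 µM) from the start. These raise cyclic AMP and inhibit p38 and HDAC6, which could mask your phenotype.

Pilot this first. If it fails or affects your pathway, try M199 with albumin, insulin-transferrin-selenium, ascorbate (50 µg/mL), FGF-2 (40 ng/mL), VEGF-C (100 ng/mL) and either PMA (50 ng/mL) or 1 µM sphingosine-1-phosphate, although both activate ERK.

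Fix in 4% paraformaldehyde, stain with phalloidin and DAPI, and blindly score lumen diameter and percentage of hollow structures in orthogonal confocal views. Run three independent transfections, confirming knockdown at the endpoint.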